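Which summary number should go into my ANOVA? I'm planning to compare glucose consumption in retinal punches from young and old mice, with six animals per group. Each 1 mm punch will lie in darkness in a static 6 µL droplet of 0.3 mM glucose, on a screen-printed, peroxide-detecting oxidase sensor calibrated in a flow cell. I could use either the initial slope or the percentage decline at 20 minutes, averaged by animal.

Best answer: Both numbers assume that the trace keeps pace with the analyte, yet you are observing it through a by-product in a droplet with no drain. Where a by-product hangs around, the shape of the trace depends on its disposal as well as on the process you care about.

Hydrogen peroxide from the oxidase could thus flatten your initial slope, or reverse its sign, and shrink the percentage decline. You would underestimate consumption and might miss an age effect. I'm extrapolating from spheroid chips, not all of which suffer much, so test your own sensors.

The thing to find out is whether enough peroxide collects without flow to make the calibration misleading. Put a matching coated electrode lacking enzyme in each droplet, and run retina-free droplets too. If the former reads low relative to the glucose signal and the latter read correctly, allowing for evaporation, use the calibrated initial slope.

If peroxide is a sizeable contributor, model both species. Record long enough to see the slow decay, usually hours, correct for evaporation, and fit two exponentials. A static peroxide-only run identifies the clearance constant. Subtract the enzyme's constant from the remaining one, and check a few predictions against harvested droplets, as this model has little validation. That tissue rate constant, averaged by mouse, goes into your ANOVA.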